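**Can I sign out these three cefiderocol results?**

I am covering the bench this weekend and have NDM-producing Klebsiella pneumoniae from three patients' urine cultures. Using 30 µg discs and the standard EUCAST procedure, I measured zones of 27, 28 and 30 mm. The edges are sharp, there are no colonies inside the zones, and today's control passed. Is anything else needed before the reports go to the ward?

**Best answer:** You can report all three as susceptible. The known trouble with cefiderocol discs in NDM-producing Enterobacterales is false resistance, which affects zones within or below the area of technical uncertainty. Such results need iron-depleted broth microdilution before they receive a category.

Your zones are all comfortably on the susceptible side of the breakpoint and above that uncertain range, so there is no resistant or doubtful call to confirm. With clean zones and a passing control, read them against your current table and release the reports as usual.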